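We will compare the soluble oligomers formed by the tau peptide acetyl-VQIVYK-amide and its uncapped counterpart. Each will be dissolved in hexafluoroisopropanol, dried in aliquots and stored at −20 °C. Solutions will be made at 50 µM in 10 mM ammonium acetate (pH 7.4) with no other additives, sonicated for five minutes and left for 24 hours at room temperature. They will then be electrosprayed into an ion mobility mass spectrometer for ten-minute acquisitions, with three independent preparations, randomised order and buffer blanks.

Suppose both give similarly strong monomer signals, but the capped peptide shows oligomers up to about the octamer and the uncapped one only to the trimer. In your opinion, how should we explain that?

Let's draw the two molecules. At pH 7.4, both carry a positive lysine, but the uncapped peptide also has a negative carboxylate and a partly protonated amino terminus. Their net charges are similar, so the important difference is at the ends. Charged ends are costly to remove from water, and they put like charges next to each other in a parallel, in-register sheet. Capping removes those penalties and adds amide groups that can extend the hydrogen bonding, so we expect the capped peptide to associate more readily.

Could fibril formation during the 24 hours mislead us? To reverse the reading, the uncapped peptide would have to aggregate so quickly that its larger oligomers had already disappeared into fibrils. That is unlikely for the less amyloidogenic form at 50 µM, in low salt and without an inducer such as heparin, and its strong monomer signal argues against extensive depletion. The capped peptide might form some fibrils, but that would support the same ranking. A ten-minute acquisition is also short beside a day's incubation, so drift should be small. We are simply describing the soluble population at 24 hours, which need not be the earliest one.

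We should also allow for clusters forming as electrospray droplets shrink. At this concentration, they could contribute to the small oligomers. However, both peptides have the same concentration, buffer and spray conditions, with similar monomer responses, so chance crowding should affect them similarly. It is a poor explanation for only one series extending to eight, although the exact upper size depends on transmission and detection limits.

We would therefore explain the result as capping promoting self-association, by removing terminal charges and favouring sheet-like contacts, much as the segment would experience within the tau chain. We would report oligomers detected up to the octamer versus the trimer at 24 hours, with beta-sheet packing as the likely mechanism that these sizes alone do not prove.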